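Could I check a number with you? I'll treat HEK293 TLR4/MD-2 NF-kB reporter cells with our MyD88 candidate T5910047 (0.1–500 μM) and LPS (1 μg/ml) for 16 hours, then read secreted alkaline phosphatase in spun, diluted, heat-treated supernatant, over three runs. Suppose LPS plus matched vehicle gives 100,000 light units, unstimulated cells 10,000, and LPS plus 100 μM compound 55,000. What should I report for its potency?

The calculation should use the LPS-induced part of the signal. Vehicle gives 100,000 − 10,000 = 90,000 induced units, and the compound leaves 55,000 − 10,000 = 45,000. That is 50% inhibition at 100 μM. The 45% obtained from the raw readings wrongly counts the baseline as part of the response.

The main risk is that 100 μM compound for 16 hours could impair the cells, or the production, secretion or activity of the phosphatase. Matched vehicle accounts for the solvent, spinning removes debris, heating suppresses endogenous phosphatases, and dilution reduces direct assay interference, but none of these tests cell function. A general loss of about 45% of output would explain the whole effect. That is possible at this concentration, although these readings give no positive evidence of it. It would change the mechanism assigned to the inhibition, while the concentration that halves the reporter response would stay the same.

The value to report is an apparent IC50 of about 100 μM for LPS-induced NF-κB reporter activity in HEK293 TLR4/MD-2 cells, at 1 μg/ml LPS for 16 hours. The final estimate and confidence interval should come from the full 0.1–500 μM curves, stated as the concentration giving 50% inhibition if the lower plateau is not reached. Describing it as potency against MyD88 itself would need further evidence, starting with preserved viability and a spared TNF-α response, which drives the same reporter without MyD88.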